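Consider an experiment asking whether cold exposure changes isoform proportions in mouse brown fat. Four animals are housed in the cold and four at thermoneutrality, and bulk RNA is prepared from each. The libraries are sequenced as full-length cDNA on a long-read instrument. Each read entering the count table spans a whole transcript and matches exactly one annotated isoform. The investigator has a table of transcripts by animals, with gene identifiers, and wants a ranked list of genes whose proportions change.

The usual approach is to analyze the counts as they stand, and its flaw appears when reads fit several isoforms. Short reads often do, and their uncertain allocation inflates variance. In that setting, counts are divided by each transcript's resampling overdispersion for edgeR, limma and DEXSeq. Division barely helps DRIMSeq and harms the rankings of satuRn, which should receive raw estimates.

Here, however, every counted read identifies a single isoform. There is no allocation uncertainty to remove, so the ordinary counts are the right input.

Using edgeR 4.6 or later, place them in a DGEList with gene identifiers, apply filterByExpr and normLibSizes, and fit with glmQLFit. Call diffSplice with the gene identifiers and the temperature coefficient, then rank genes with topSplice. At four animals per group, this is a better prospect than satuRn, which tends to detect little in small experiments.

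Evidence on the relative merits of these tools is mixed and concerns short reads. Check that the dispersion trend is smooth and that the F-test P-value histogram is level away from zero.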